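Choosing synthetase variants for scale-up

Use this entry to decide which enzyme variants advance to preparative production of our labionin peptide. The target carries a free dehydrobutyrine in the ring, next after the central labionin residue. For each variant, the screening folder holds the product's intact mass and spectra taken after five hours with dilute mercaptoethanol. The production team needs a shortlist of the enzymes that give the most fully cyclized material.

The usual ranking rewards low thiol labeling, but this could discard the best enzymes. Labionin formation can activate the neighboring dehydrobutyrine, leaving correct product mostly labeled.

1. Retain variants giving one strong +78.01 Da adduct, because it need not represent dehydroalanine.
2. Test untreated products with iodoacetamide, because +57.02 Da reveals uncyclized cysteine.
3. Rank by labionin content after hydrolysis, derivatization and LC-MS, because intact mass cannot distinguish the lanthionine isomer.
4. Compare labeling of verified product and a dehydrated linear control, because this activation is not established across scaffolds.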